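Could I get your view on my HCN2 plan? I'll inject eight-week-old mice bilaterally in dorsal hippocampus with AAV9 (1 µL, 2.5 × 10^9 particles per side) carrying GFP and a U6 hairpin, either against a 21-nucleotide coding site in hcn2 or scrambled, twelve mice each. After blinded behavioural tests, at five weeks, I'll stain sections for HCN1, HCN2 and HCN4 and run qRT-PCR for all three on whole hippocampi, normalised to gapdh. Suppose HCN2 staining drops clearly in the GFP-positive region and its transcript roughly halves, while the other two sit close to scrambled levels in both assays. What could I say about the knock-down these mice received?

You could say that the hairpin knocked down HCN2 in the transduced dorsal hippocampus, at both transcript and protein level, with no detectable knock-down or compensatory rise of HCN1 or HCN4.

I'm comfortable with that because the two assays fail in different ways and yet agree. Staining shows that protein is lost where the virus went, and qRT-PCR gives a number that doesn't depend on an antibody. The scrambled mice share the surgery, capsid, dose, GFP and hairpin expression, so those are accounted for. Five weeks is also ample for AAV9 expression to build and existing channels to turn over.

What gives me a moment's pause is using whole hippocampi after a dorsal injection, because untransduced tissue dilutes any change. But that pushes the result towards no effect, so it couldn't create a halving. It means the loss in transduced cells is probably greater than 50%. As a rough illustration, if those cells originally supplied 70% of the hcn2 message, they would have lost about 70% of theirs. Could the same dilution hide a change in HCN1 or HCN4? It could soften a small one, but anything comparable to the HCN2 effect would show in the same RNA, and your staining looks directly at the GFP-positive region.

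The unchanged relatives also help with other readings. If you were simply losing neurons, I'd expect HCN1 to fall too, and if gapdh had shifted, all three ratios would move together.

So I'd report it as a roughly 50% reduction in whole-hippocampus hcn2 mRNA relative to scrambled controls, with clear local loss of HCN2 protein, selective among the three isoforms measured. Give the group means and confidence intervals for all three, with the mouse as the unit. That is sound validation of the knock-down your behavioural cohort received.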